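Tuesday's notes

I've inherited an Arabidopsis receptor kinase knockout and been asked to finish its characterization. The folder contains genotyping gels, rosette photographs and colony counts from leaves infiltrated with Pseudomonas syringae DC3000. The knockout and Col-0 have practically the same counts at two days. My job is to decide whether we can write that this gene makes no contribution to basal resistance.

What do these plates actually tell me? They show that one well-equipped strain grows equally in two genotypes. DC3000 makes coronatine, and if that shuts down the defenses this kinase supports, losing the kinase might change nothing I can count. Infiltration only gets around the stomata, while coronatine also acts within the leaf.

Leaf age is the precedent. Young and mature leaves can look alike with wild type although young ones allow more growth of a coronatine-deficient mutant. Suppression of salicylic acid defenses is the likely explanation. That remains unproven, labs get mixed results, and extending it to my knockout is a guess I need to test.

Above all, then, I need an existing cor− strain beside its parent, with cor− as the deciding comparison.

I'll grow both genotypes together in short days for six weeks. To keep age from confounding things, I'll use only full-sized, nonsenescent adult leaves past leaf ten. Each strain will go in by syringe at OD600 0.0002 in 10 mM MgCl₂, and I'll plate some discs straight away to see that the inputs match.

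At 48 hours I'll need eight samples per genotype and strain, each made from four discs off separate leaves. I'll budget for three independent experiments and revise the replication once a pilot gives me an effect size.

My statistic for each strain is D = knockout mean log₁₀ CFU/cm² minus Col-0 mean, with a confidence interval. I must also test genotype × strain directly. If D is positive with cor− and around zero with the parent, the knockout lacks some resistance that the wild type normally overcomes. Wide intervals would leave the question open.

For a check without bacteria, I'll spray water or 50 µM benzothiadiazole and measure PR1 transcripts a day later. Weaker induction in the knockout would point toward reduced salicylic acid responsiveness.

For now, the draft will say only that wild-type DC3000 grew similarly in both lines.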